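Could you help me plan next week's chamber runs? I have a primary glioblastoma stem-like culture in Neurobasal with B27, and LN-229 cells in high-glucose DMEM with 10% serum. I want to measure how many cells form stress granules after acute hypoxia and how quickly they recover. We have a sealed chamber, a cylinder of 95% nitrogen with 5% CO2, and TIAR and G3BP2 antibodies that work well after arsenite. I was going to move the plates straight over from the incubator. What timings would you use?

Change the medium before you move those plates. Neurobasal has about 0.23 mM sodium pyruvate, and many DMEM products have 1 mM, so check your bottle. Pyruvate can keep hypoxic granules from forming, whereas without it an hour or two can be enough for most cells. Antioxidant-free B27 won't remove it, and your arsenite result only validates the staining.

1. Grow both cultures as usual. About an hour before the run, rinse and feed them with high-glucose DMEM that has glutamine and no sodium pyruvate. Keep the stem-like cells serum-free, and leave LN-229 with 10% serum. Add any drug or vehicle at this point, and put normoxic plates through the same handling.
2. Take off half the medium just before loading, so there is less dissolved oxygen.
3. Flush for ten minutes to bring oxygen below 1%. Your gas mixture will protect the pH. Start with one hour in total for the primary culture and two for LN-229, flushing again at the midpoint.
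4. Have fixative ready when you unseal the chamber, since granules disperse after 15–30 minutes in air. For recovery, fix additional coverslips at 15, 30, 60 and 120 minutes.
5. Count cytoplasmic foci carrying both markers in about ten fields, covering at least 100 cells per condition, in triplicate. Report the percentage of positive cells and the granules per positive cell.

Make your first run a pilot, because the evidence is limited and the inhibitory concentration may differ in your cells. Test each culture in growth medium, pyruvate-free medium, and that medium plus 1 mM pyruvate, with and without hypoxia. The add-back tells you whether pyruvate or lost supplements explain any difference. Adopt the shortest exposure that gives clear granules while normoxic cells remain negative.

If you also care about behavior in ordinary growth medium, retain that arm and state its pyruvate content. Don't assume that the same rules hold for chronic hypoxia or other stresses.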